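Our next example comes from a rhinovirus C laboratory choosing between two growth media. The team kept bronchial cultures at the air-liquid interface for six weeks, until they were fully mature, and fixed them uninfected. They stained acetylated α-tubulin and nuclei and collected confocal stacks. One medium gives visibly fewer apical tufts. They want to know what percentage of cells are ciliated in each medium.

A hasty answer would dismiss the lower count as viral damage and demand restaining. Remember when that worry applies: about 12 hours into rhinovirus C infection, ciliated cells can lose apical tubulin while retaining FOXJ1. There you assign identity by FOXJ1 and record cilia separately, checking against mocks because laboratories disagree about the effect. But these mature cultures never met the virus, so their tufts are a reasonable guide. Go ahead and divide tufted cells by all cells scored, then compare the media within each donor.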